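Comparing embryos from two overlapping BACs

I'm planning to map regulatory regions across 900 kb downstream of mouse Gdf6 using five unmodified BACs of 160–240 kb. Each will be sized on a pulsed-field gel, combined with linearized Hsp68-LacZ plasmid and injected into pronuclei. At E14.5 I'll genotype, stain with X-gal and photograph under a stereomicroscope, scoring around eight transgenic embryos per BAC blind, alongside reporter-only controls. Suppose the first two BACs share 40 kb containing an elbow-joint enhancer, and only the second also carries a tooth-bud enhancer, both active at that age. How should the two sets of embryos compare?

Let's start with the DNA. We inject BAC and reporter separately, so could the enhancers miss the promoter? Co-injected molecules usually join into arrays and integrate at one site, putting them in cis. Some founders will get only reporter or a broken BAC, but that would have to affect most of our eight to hide an enhancer, which is unlikely if we genotype for both components.

Next we follow the handling. Gel stain and UV can damage DNA, but only the sizing aliquot sees them. Hsp68 responds to neighboring genomic enhancers, but those patterns vary between founders. Fixation can weaken beta-galactosidase, and X-gal penetrates deep tissue slowly. However, brief fixation and standard detergent washes should let us stain elbows and tooth buds at E14.5, though we may need to open the mouth to see the latter.

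So we expect reproducible elbow-joint staining in both sets, and reproducible tooth-bud staining only with the second BAC. Reporter-only embryos should show neither consistently. Intensity will vary, with occasional negative or ectopically stained embryos. That points us to the shared 40 kb for the elbow enhancer, and to the part of the second BAC outside that overlap for the tooth enhancer.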